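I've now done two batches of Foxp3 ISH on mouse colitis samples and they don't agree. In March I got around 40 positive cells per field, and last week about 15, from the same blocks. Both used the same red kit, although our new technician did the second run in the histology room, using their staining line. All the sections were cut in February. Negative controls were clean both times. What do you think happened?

My bet is the staining line, which could lower your counts in two ways. Routine hematoxylin is much stronger than an ISH counterstain and easily hides a few Foxp3 dots in a lymphocyte that is mostly nucleus. Routine lines also finish with alcohols, which dissolve the red product.

Ask the technician to walk you through the program, then compare both batches side by side. Darker nuclei suggest masking, while faint or smeared dots suggest alcohol. Also look with a Texas Red filter, since Fast Red fluoresces. If the missing cells reappear, you may rescue the comparison by recounting both batches that way. Dissolved signal means staining new sections.

Section aging comes next, especially if the slides have spent months at room temperature. A weaker Ppib control would fit, although alcohol or a change in retrieval or protease treatment could do that too. If different people counted, have one recount both batches blind in matched regions, as colitis is patchy.

If it remains unclear, run February and freshly cut sections together with Ppib and dapB, finishing one set by hand and one on the line. By hand, use 50% Gill's I for 30 to 60 seconds, blue briefly, dry at 60°C, dip in fresh xylene and mount in EcoMount. Foxp3 immunostaining provides an independent check. Don't pool the current counts.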